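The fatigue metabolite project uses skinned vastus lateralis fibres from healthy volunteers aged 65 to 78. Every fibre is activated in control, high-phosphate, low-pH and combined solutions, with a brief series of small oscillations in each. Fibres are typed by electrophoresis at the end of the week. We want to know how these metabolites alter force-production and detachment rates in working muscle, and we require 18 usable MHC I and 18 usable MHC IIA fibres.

1. Schedule 55–59 fibres, all at 37°C. Expect about 5% exclusions for either type, or 12% conservatively. With MHC I near 35% of fibres, the totals are 18/(0.95 × 0.35) and 18/(0.88 × 0.35). Fast fibres need no heavy oversampling, because their reputed heat sensitivity seems to depend on technique.
2. Resist cooling the bath, because phosphate with acidosis can shift IIA kinetics in opposite directions at 25°C and 37°C.
3. Apply dye-marked glutaraldehyde at both ends, 1–2 mm apart, and clip there to give secure attachments.
4. At 2.65 µm sarcomere length, activate fully at 15°C. Relax, readjust, warm, and pass through low-EGTA pre-activating solution. The low loss estimate assumes this whole preparation.
5. Use 5 mM ATP, 15 mM creatine phosphate and creatine kinase to meet energy demand, plus 1 mM dithiothreitol against oxidation.
6. Randomise the solutions and sweep 3–200 Hz at 0.05% of length for about 40 seconds each. This keeps strain tiny and activation near three minutes.
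7. Discard fibres that fit poorly or lose over 10% of tension. Tally these by type and solution, since the estimates have limited support and may omit mounting breakages.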